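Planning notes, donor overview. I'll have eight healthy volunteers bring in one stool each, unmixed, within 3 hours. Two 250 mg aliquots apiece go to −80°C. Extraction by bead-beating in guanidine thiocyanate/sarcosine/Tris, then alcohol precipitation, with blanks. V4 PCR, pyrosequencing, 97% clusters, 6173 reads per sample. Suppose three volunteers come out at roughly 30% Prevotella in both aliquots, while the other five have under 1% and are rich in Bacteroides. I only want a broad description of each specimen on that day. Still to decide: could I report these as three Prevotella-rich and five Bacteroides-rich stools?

Let's put the size of the contrast on the board first. At 6173 reads, 30% Prevotella is about 1850 reads, while under 1% is fewer than about 60. Any artefact has to account for a gap of at least thirtyfold.

Our stools are unmixed, so could 250 mg misrepresent the whole? The surface and interior differ in mucus, oxygen and moisture, and we would expect some patchiness. That can make rare taxa come and go, and move an abundant genus by several percentage points, sometimes more. To change our labels, though, Prevotella would have to dominate one part of a stool and be almost absent from the rest, with both aliquots landing in the unrepresentative part. Differences between people are generally much larger than those within a stool, and our pairs agree. Taking the two aliquots from separate spots makes that agreement more telling at no extra cost.

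Could handling or the assay create the split? Up to three hours before freezing allows modest drift, but nothing like a thirtyfold change in a dominant anaerobe. Both genera are Gram-negative, lyse readily with guanidine and bead-beating, and are amplified and distinguished well by standard V4 methods. Extraction efficiency and 16S copy number can shift the exact percentages, but they would hardly erase Prevotella in five people while sparing it in three. The pattern also makes biological sense, since healthy people's stools commonly have either abundant Prevotella or very little, with Bacteroides prominent in the latter.

So yes, we can report three Prevotella-rich and five Bacteroides-rich stools. We should give the figures as proportions of 16S reads, show both aliquots, and state that they came from unhomogenised specimens collected on one day. For that broad description, we do not need to add a homogenisation step.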